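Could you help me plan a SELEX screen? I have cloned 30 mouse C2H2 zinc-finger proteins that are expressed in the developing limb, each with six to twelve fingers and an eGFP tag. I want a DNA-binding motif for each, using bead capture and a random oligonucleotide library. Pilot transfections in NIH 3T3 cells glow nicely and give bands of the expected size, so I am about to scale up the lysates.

Make the proteins in wheat germ extract first, because source strongly affects whether zinc-finger arrays yield motifs. For human arrays, expect success about half the time, against one in six from human cell lysate and one in ten from E. coli-based translation. A native host, bright fluorescence and correct bands do not guarantee a motif.

Reclone into an SP6 vector with N-terminal eGFP and use 5 µL of coupled transcription-translation reaction per selection per cycle. Those odds are unproven for mouse, so run several matched lysates alongside and count reproducible motifs.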